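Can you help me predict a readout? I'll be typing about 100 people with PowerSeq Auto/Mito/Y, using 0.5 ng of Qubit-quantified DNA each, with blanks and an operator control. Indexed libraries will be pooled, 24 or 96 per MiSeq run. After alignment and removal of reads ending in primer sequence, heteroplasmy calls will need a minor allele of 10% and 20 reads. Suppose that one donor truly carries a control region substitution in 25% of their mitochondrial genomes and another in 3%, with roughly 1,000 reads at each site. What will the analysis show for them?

The first donor will be called heteroplasmic, with a minor allele near 25%. The second will be reported as carrying only the majority base at that position.

At 1,000 reads, the first donor should give about 250 variant reads, comfortably passing both requirements. Read sampling alone gives a rough 95% range of 22% to 28%, and PCR may widen that somewhat. The second should give about 30 variant reads, roughly 20 to 40. That will usually satisfy the read minimum, but it falls far short of 10%, and a call needs both.

With only 0.5 ng of DNA, you might wonder whether chance sampling of templates could push either donor across the threshold. That would require very few starting molecules. Your input represents roughly 80 cells' worth of nuclear DNA, and typical samples have hundreds of mitochondrial genomes per cell, so you should start with thousands to tens of thousands of copies. That is far too many for chance to turn 25% into less than 10%, or 3% into more than 10%. Pooling 24 or 96 libraries changes the available depth, but at the stated 1,000 reads the calls are the same.

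The 3% variant will probably be visible if you inspect the aligned reads, but the second donor's reported result will mean no heteroplasmy detected at or above 10%.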